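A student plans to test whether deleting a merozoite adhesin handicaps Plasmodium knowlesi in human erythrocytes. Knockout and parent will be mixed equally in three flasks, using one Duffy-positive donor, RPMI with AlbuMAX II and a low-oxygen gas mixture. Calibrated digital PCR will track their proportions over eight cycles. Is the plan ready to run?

Notice that all three flasks offer the same surroundings. Replication of this kind improves precision, but cannot reveal whether a mutation's penalty changes with the conditions. Where the chosen conditions are lenient, every replicate agrees on a small answer.

Here the unvaried condition to question is the supplement. In the related parasite P. falciparum, losing the invasion ligand EBA-140 can cost very little in AlbuMAX and a great deal in human serum. The reason is unknown, and some other loci show the opposite pattern, so for P. knowlesi this is only a suspicion. If it holds, however, the student would label the adhesin redundant on the strength of one recipe.

The plan therefore needs a second arm, because an invasion knockout's cost may depend heavily on the supplement. Prepare 0.5% AlbuMAX II and 10% compatible, non-immune human serum media from a common base, and confirm that the parent grows in both. Adapt each line separately to each for two cycles, then start the competitions together on the same donor's cells. Sample once per cycle, remembering that this species cycles faster than P. falciparum. Fit the log of the knockout-to-parent ratio against cycle number, and test whether the slopes differ between media.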